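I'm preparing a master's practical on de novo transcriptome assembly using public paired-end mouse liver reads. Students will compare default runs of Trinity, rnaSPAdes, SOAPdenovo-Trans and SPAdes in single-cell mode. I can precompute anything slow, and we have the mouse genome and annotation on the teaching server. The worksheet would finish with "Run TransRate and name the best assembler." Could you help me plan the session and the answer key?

Have the students rank the assemblies twice, by TransRate and by RSEM-EVAL, using the same reads and a common 200-base contig minimum. In model animals and plants, the two lists run almost backward to each other on average. TransRate gives high marks to lean assemblies even if genes are in pieces, and RSEM-EVAL to complete ones even if they are full of duplicates. Your present answer would largely follow from the scoring program.

Outcomes do vary from lab to lab, and the scores sometimes line up, so run your dataset before writing the key. Then arrange the session like this.

1. Compare the rankings. A leader on one list that sits low on the other shows the problem. Trinity and rnaSPAdes tend to do well under RSEM-EVAL, and your other two under TransRate. If one assembly tops both, either score serves.

2. Assess redundancy from duplicated BUSCOs, which are conserved genes expected once, and from the fraction of bases TransRate finds uncovered. Set no pass mark, because genuine isoforms and paralogs raise duplication too. Point out that BUSCO's complete category includes duplicates, so high completeness cannot rule out bloat.

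3. Assess recovery with rnaQUAST and your annotation. Count only genes that one contig covers almost entirely, as coverage summed over contigs conceals fragmentation. Record false joins as well, because neither score reliably keeps them out of the top places.

4. Give students a purpose, such as annotation, against which to weigh any disagreement. Suggest that they shortlist the most complete assemblies and try the least redundant of those.

5. Let early finishers try clustering a copy, then repeat steps 2 and 3. Duplication can fall and TransRate improve with completeness intact while RSEM-EVAL gets worse, so that drop alone is no reason for rejection.

Change the last question to "Report both scores, and justify your choice from full-length recovery and redundancy," and award the marks for that justification.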